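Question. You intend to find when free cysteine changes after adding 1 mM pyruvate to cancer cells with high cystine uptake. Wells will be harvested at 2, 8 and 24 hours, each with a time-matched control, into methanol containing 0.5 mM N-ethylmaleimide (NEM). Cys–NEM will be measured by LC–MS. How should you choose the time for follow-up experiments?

Model answer. Medium ages over a day, but the matched controls account for that. The difficulty is that the treatment moves the target into another form that the assay may also register. A combined signal stays high even when the component of interest disappears. Inactive mutants of respiratory complex I, for instance, seem active when a contaminating enzyme uses the same substrate.

The second source here is 2MTDC, the reversible adduct of pyruvate and cysteine, which unloads as NEM depletes the free thiol. Every time point could look negative.

Do not schedule from Cys–NEM, because even this mild extraction includes bound cysteine. At each time, scrape extra wells into plain 80% methanol. Measure 2MTDC, the triose phosphates, and their irreversible cysteine conjugates, 1DC and 3GC, using labelled standards for the conjugates. These surrogates accumulate and may lag behind rapid changes, so they cannot date the onset exactly. Choose a time when both are clearly below control, 2MTDC is raised and the triose phosphates are unchanged.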